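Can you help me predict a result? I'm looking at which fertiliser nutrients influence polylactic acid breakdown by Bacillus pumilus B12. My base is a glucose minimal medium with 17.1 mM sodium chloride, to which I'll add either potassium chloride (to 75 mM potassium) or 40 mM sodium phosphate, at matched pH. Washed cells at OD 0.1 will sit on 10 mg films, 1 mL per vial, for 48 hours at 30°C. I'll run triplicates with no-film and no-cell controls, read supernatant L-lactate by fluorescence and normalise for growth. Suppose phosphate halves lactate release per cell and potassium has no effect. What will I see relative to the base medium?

Lactate kits are generally designed for serum or cell culture samples diluted into assay buffer, and they rely on the sample leaving the enzymes' activity unchanged. Your additions are salts, so they could alter the response in a way that blanks would not reveal. To mimic or erase your effect, though, they would need to change it about twofold. These concentrations are around or below physiological ionic strength, the pH is matched, and the reagent dilutes them further, so that is unlikely. Standards made in each medium will cover it.

Reading lactate as breakdown also assumes, as holds for a purified enzyme digest, that nothing else makes or removes it. Live Bacillus can do both. Your no-film controls estimate lactate made from glucose, and your no-cell controls cover chemical hydrolysis, including any promoted by phosphate. Neither measures uptake. Glucose should restrain lactate use while it lasts, and losing a similar fraction in every medium would preserve the ratios. The comparison would be distorted if glucose ran out much earlier in one medium, or if uptake drove all readings to the blank. Residual glucose and recovery of a lactate spike from film-free cultures would check this.

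Finally, normalising by optical density assumes that the cells are suspended, whereas some will attach to the film. Attachment would have to differ greatly between media to cancel a twofold effect, and nothing here points to that, although you should resuspend settled cells consistently.

I would expect background-corrected, growth-normalised lactate to be about half the base value with phosphate and about the same as the base with potassium chloride. Raw lactate may fall by less than half if the extra phosphate or buffering improves growth. The unchanged potassium chloride result would also argue against a general salt effect, supporting phosphate as the cause.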